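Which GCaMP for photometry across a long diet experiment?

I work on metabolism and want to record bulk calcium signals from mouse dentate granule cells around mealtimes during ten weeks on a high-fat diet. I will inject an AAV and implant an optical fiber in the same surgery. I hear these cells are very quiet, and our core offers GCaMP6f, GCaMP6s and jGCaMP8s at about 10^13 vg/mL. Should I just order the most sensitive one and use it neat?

Granule cells gate excitation entering the hippocampus, and loading them with a slow indicator can make a mouse epileptic. Strong viral expression of GCaMP6s or jGCaMP8s can bring on generalized seizures, sometimes fatal with jGCaMP8s. GCaMP6f delivered the same way hardly ever does, so order that and live with the weaker response to small events. Otherwise, your apparent diet effect might come from the sensor.

Before the main cohort, try several dilutions in fiber-implanted mice for the whole ten weeks, and keep the lowest that gives a usable trace. Give these mice and GFP controls 24–48 hours of EEG, EMG and video every week. Checking only at the start and finish won't do, because seizures tend to bunch at weeks 6–8 and then fade. With fibers, they may start at weeks 2–4.

Also look for huge fluorescence events that build slowly, shoot up, plateau and decline, although short mealtime recordings can easily miss them. The evidence behind this advice is slim, so your pilot matters even with GCaMP6f.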